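Left, left, left again: a disengaged mouse keeps making one choice whatever the cue. An engaged mouse tends to switch after a mistake, but that tendency vanishes, or even reverses, when all trials are analysed together. Any pooled estimate can conceal an effect when its components point in different directions.

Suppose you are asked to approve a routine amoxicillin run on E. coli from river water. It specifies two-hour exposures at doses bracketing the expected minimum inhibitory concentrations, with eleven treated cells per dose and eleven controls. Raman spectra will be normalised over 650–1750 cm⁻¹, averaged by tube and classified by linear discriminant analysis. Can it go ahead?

Tube averages pool cells as the mouse analysis pools trials, allowing contrary responses to erase each other. Near the inhibitory concentration, susceptible cells can move either way along one Raman signature, while others remain unchanged, so the run would overcall resistance. Unlike the mouse's two states, both directions reflect the effect being sought, and both must count. Approve the run with these changes.

1. Subtract the mean of the same-strain, same-day controls from every spectrum, including the controls themselves.
2. Train a radial-kernel support vector machine on a susceptible strain, labelling untreated cells "no effect" and those at inhibitory doses "effect".
3. Classify the eleven treated cells separately.
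4. Include both clinical breakpoints among the doses, and report susceptible if "effect" wins the vote at the susceptible breakpoint, and resistant if "no effect" wins at the resistant breakpoint.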